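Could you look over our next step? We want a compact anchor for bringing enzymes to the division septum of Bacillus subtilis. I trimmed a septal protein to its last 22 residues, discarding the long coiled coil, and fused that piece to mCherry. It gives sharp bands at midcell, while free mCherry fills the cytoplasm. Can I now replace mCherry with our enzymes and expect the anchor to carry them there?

First, retest the anchor on superfolder GFP made monomeric by lysine or arginine at position 206. Sequence the plasmid, since the original has valine there. mCherry seems to self-associate weakly in bacteria, so it could be doing the job of your discarded coiled coil. A monomeric enzyme would offer no such help, and diffuse free mCherry cannot exclude this.

From the new construct, make two dimerizing versions, one with alanine at 206 and one with N149Y, preserving the linker and tagged end. Include each free tag, plus the full-length protein on monomeric GFP. Confirm that the fusions are intact and similarly abundant, then score the fraction of fluorescent cells with bands, using about 100 cells from each of three cultures.

If the monomeric fusion reaches the septum, your anchor needs no added dimerizer. If only the dimerizing versions do, with free tags diffuse, it is sufficient when dimerized. In that case, check that a leucine zipper rescues the monomeric fusion before building the enzyme constructs. Evidence for this artifact is narrow, so let these tests decide whether it applies in Bacillus.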